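A fluorescent eye marker, left beside DNA inserted into a fruit fly's small-RNA cluster, can mask the insert's effect. Sequencing confirms extra RNAs, yet the trait doesn't change, possibly because the marker causes them to be made in an inactive form. A count of molecules includes those that cannot do their job.

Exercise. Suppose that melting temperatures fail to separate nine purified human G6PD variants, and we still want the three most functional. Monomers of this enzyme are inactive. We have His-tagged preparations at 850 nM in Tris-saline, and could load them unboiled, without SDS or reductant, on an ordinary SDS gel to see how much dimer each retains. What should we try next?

Solution. The proposed gel counts assemblies, and such a count overstates function whenever something can assemble and still fail. Dimer intensity corresponds to the fly's RNA reads, and catalysis to the trait, so choosing the strongest dimers could select dead enzymes.

Here there is no marker to remove, but the gel offers a clue peculiar to G6PD. Active wild type mostly falls apart, giving about 70% monomer. Severe variants with impaired structural NADP+ binding can persist as a slower dimer, probably because it is distorted. Laboratories differ on this, so test it with your own preparations.

Run the gel with wild type and the defective control K403Q. Box the monomer and the top, middle and bottom bands near 116 kDa separately, subtract background, and divide each by the sum of all four. Over at least three runs, flag variants with more top dimer and less monomer than wild type as likely defective. Confirm those by activity, and choose your three from the remainder by specific activity.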